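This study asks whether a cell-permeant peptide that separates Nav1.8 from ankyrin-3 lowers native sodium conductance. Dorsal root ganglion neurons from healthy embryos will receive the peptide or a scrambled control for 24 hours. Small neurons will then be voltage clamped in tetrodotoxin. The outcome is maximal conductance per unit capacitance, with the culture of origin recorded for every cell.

The primary comparison will use sensitized neurons, because an active peptide leaves resting conductance essentially unchanged. After peptide pretreatment, each coverslip will receive 250 µM 8-Br-cAMP for 30 minutes at 37°C, immediately before recording. Smaller unstimulated groups will serve as checks. We will first verify that stimulation raises conductance in scrambled controls. Otherwise, a negative result will be reported as inconclusive. We will declare activity if the culture-adjusted confidence interval for stimulated peptide minus stimulated scramble lies below zero. Evidence for this design is limited, so a pilot will set our thresholds.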